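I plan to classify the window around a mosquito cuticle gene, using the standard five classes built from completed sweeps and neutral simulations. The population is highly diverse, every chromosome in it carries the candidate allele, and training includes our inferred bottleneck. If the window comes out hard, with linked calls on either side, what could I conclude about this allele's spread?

Most reviewers would ask whether a bottleneck produced the signal, but your training already allows for yours.

I would also ask whether the detector is meeting a form that it never learned, since these can pass unrecognised. An antibody to a tumour protein's inner tail can miss cells, possibly because splicing alters that tail. Likewise, classifiers like yours can label most centred partial hard sweeps linked, rather than soft, probably because they resemble flanks. Adding partial classes and their linked counterparts can recover most at little cost, though reports are mixed, and you would check that by simulation for an allele still segregating.

That failure requires an unfinished sweep, however, and your allele is fixed, just as in training. Keep the five classes, and report support for a completed hard sweep in that window, quoting your usual held-out error rates.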